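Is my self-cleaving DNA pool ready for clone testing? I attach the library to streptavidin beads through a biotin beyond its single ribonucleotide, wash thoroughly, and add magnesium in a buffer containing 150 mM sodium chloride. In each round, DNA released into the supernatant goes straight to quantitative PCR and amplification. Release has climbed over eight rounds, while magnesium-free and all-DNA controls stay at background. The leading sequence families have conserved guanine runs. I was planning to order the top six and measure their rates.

Yes, order them. Guanine runs raise concern when a selection recovers product by gel mobility, because salt carried into urea can let intact strands fold and travel alongside shorter, cleaved ones. You recover and measure DNA by its release from beads, so fast migration earns a strand nothing. Real catalysts can contain guanine runs, and your controls support cleavage at the ribonucleotide. There is no reason to add desalting and heating steps or restart the selection. Run your usual release time courses on each clone with the same controls.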